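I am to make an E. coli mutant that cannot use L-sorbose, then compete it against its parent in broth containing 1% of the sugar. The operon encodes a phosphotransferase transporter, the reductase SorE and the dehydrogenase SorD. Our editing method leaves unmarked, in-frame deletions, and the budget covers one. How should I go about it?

Polarity on downstream genes is the familiar worry, but an unmarked, in-frame deletion should avoid it.

What concerns me more is that a single cut must stop an entire process. If anything else can do the missing job, the output survives and the job looks unimportant. Activated dendritic cells do this when switched from glucose to galactose: they respire more and keep their energy up, so their growth signalling falsely appears independent of glucose.

My tempting cut is the transporter. But E. coli without its membrane components, SorAM, can still grow on sorbose, probably by borrowing other phosphotransferase systems. I would be comparing two sorbose users and might call the sugar worthless. SorD is risky too, having a counterpart in sorbitol metabolism.

I'll delete sorE, whose loss abolishes growth on sorbose while sparing growth on glucose. I'll watch washed cells on sorbose alone for 72 hours, since slow use can take 48 to appear. Sorbose can also inhibit this mutant, so I'll separately compare broth cultures with and without it, and try lower concentrations if growth suffers.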